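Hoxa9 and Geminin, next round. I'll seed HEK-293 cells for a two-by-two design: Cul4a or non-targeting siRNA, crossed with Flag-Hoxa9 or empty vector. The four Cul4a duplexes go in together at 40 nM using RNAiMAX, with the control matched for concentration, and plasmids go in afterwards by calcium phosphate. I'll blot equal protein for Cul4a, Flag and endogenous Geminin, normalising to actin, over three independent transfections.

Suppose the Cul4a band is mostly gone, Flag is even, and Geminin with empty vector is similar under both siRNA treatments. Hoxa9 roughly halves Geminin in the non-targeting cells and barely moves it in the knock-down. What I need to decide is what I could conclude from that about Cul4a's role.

Let's follow a cell through this. It takes up siRNA, gradually loses Cul4a, meets the calcium phosphate precipitate and starts making Hoxa9. Geminin accumulates from S phase and disappears at mitotic exit, so we might worry that Cul4a loss stalls the cell somewhere that protects Geminin. But an arrest large enough to erase a twofold effect should usually shift the empty-vector baseline, and ours is steady. Transfection stress is shared across the groups, and even Flag argues against poorer Hoxa9 delivery.

The cell also receives four duplexes, each with possible off-targets. One would have to block the Hoxa9 response while sparing both basal Geminin and Flag expression. That is possible, but much less likely than an effect of the Cul4a loss we can see.

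So we can conclude that Cul4a is needed for most of the Hoxa9-induced fall in Geminin in these cells, with little effect on basal levels at this depth of knock-down. That fits Hoxa9 directing a Cul4a ligase against Geminin, although abundance alone doesn't establish direct ubiquitination or faster turnover. An siRNA-resistant rescue would secure specificity, and a chase with a ubiquitination assay would address mechanism.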